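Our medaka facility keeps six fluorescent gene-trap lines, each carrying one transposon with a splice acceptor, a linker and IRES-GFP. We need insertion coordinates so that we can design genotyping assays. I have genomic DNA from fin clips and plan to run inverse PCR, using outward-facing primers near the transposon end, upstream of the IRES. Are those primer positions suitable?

Yes, keep them. Priming upstream of an IRES is risky when the template comes from spliced RNA, because a cryptic acceptor near the reporter can remove the intervening sequence from the message. Your template is genomic DNA, so those sites are present however the transcript is spliced. Primers near the transposon end also keep the products conveniently short.

Digest the DNA with an enzyme that leaves both primer sites on the same fragment as the transposon end and does not cut between them. Inactivate the enzyme, then ligate at low DNA concentration to favor circles. Amplify with your outward-facing pair, adding a nested round if necessary, and sequence the product. If a line gives nothing, try another enzyme, since the nearest genomic site may be too distant.

Remove the transposon sequence and align the adjoining flank to the medaka genome, stopping at the ligation site. Confirm each location with one flanking primer and one transposon primer. For genotyping, add a primer on the opposite flank to detect the wild-type allele.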